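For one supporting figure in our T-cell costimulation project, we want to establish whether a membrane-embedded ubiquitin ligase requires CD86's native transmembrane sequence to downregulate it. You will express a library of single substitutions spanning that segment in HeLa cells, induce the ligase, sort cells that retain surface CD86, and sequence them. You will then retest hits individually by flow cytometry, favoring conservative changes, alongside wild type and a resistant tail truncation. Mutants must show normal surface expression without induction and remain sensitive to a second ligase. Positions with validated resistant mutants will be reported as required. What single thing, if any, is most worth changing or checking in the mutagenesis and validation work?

Your validation already handles the usual artifacts. Individual retesting removes cells that passed the sort because they failed to induce the ligase. Normal uninduced surface expression argues against misfolding or overexpression, the tail truncation shows what resistance looks like, and sensitivity to a second ligase shows that a mutant can still be downregulated. Your validated hits are therefore likely to be real and specific.

The harder issue is what they would mean. A substitution can cause resistance by removing something the ligase needs, or by introducing something it cannot tolerate. If the ligase recognizes CD86 mainly through a juxtamembrane region and merely packs beside the helix, a new side chain could obstruct that packing or favor CD86 self-association. The mutant would pass all your controls, and you would report a required position even though an unrelated helix might work perfectly well. Favoring conservative changes helps only partly, because one added methyl group or altered branching can disrupt a tight helix interface.

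Seeing many different substitutions cause resistance at one position would strengthen your case, but each still sits within an otherwise native helix. An empty screen would also be ambiguous, since recognition spread over several weak contacts could survive every single change. In either case, the library never removes the native sequence whose necessity your figure is meant to establish.

That leaves a real risk of drawing the wrong conclusion from sound mutants, so I would add a complete transmembrane replacement. Use an unrelated helix of the same length from a protein the ligase ignores, preserve CD86's flanking residues and tail, and put it through your existing validation. If it is specifically resistant, you have good support for a sequence requirement, which your hits can then localize. If it remains sensitive, the native sequence is dispensable, and you should report the hits as substitutions that interfere with downregulation.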